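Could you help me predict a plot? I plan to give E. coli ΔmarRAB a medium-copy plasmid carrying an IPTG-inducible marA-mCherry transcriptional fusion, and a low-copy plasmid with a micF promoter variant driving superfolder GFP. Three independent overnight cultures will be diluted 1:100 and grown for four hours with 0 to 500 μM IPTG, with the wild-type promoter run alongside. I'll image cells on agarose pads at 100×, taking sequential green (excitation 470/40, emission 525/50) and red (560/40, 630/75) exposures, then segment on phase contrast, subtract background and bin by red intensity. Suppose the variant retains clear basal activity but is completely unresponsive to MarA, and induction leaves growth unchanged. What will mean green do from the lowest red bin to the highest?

Let's follow the green signal from promoter to plot. The variant makes transcript at its basal rate whatever MarA does. That transcript becomes sfGFP, which matures quickly and is lost mainly by dilution. Since growth is unchanged, dilution is the same at every IPTG dose, and four hours of growth dilutes away most of the overnight protein. Making MarA and mCherry could divert some ribosomes, but a burden big enough to lower green substantially would usually slow growth too.

Next we turn protein into photons, and ask whether mCherry could land in the green image and imitate activation. It absorbs weakly at 450 to 490 nm, but emits almost nothing in our 500 to 550 nm collection window, and it has little of the green-emitting immature form that troubles DsRed. Going the other way, sfGFP is barely excited at 540 to 580 nm. With sequential exposures, leakage would rival the basal signal only if red were enormously brighter than green, which is unlikely with a clearly active promoter. Fully induced cells lacking the GFP plasmid would confirm that.

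Finally we turn pixels into bins. Background subtraction leaves cellular autofluorescence behind, but that is a roughly constant offset. Cell size matters more: if we sum intensity, large cells look brighter in both colours, so we should use mean intensity per pixel. Shared variation in expression capacity can still give a mild positive tilt within one dose, but across the pooled series, IPTG should account for most of the range in red.

So we expect mean green to stay essentially flat, at its basal level above background, from the lowest red bin to the highest, with perhaps a slight drift in the extreme bins. The wild-type promoter alongside should climb with red and may level off at high MarA.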